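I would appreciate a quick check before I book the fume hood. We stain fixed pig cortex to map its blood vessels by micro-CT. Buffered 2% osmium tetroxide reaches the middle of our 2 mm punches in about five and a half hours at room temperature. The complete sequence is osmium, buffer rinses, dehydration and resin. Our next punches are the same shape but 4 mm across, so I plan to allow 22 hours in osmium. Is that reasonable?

What matters here is that your punches go from osmium through rinses to embedding, with no ferrocyanide bath. When thick tissue does receive that separate bath, it can lose osmium from the surface inward, and the duration has to be established independently. Your sequence has no such step, so ordinary penetration scaling applies. With time t and depth x, t₂ = t₁(x₂/x₁)² gives 5.5 × (2/1)², or 22 hours. Book the hood, keep the concentration and temperature unchanged, and confirm as usual that the first punch is stained to its centre.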